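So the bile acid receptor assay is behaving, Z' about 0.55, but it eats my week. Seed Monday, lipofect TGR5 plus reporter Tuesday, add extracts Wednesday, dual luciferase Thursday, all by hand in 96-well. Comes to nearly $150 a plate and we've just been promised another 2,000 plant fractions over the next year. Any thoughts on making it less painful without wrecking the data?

I'd stop transfecting weekly and freeze assay-ready cells.

1. Transfect in bulk flasks, harvest at 24 hours, and freeze single-use vials in 10% DMSO. Make a reporter-only batch too, since plant fractions can raise cAMP without TGR5.
2. Thaw about 30,000 cells per well, recover overnight, dose for five hours and read.
3. Switch to a one-step firefly glow reagent, as dual luciferase is probably your biggest cost. Save viability testing and the counterscreen for hits.

Compare two control plates against your current method first, aiming for Z' of at least 0.5 and a similar agonist EC50.

At 80 fractions per plate, you only need 25 plates per pass. A stable line or 384-well format becomes worthwhile mainly if screening continues beyond this year. If your reference agonist's EC50 is much higher than expected, though, test a stable TGR5 pool before banking, since transient expression can blunt sensitivity.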